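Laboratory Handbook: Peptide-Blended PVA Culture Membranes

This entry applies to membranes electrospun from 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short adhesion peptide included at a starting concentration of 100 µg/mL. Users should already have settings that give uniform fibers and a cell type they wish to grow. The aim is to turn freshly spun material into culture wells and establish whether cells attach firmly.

**The first soak after curing must be NaOH.** Starting with water, buffer or medium lets the peptide leach out and reduces adhesion to that of plain PVA, with no visible damage. More peptide or a 1 M HCl soak is no remedy.

1. Cure promptly in HCl vapor for two minutes in a fume hood, then store under vacuum. The fibers are now stable, but the peptide can still wash out.
2. **Transfer directly to 1 M NaOH for 12 hours at room temperature.** This secures the peptide while preserving fiber and pore dimensions. Wear protection against corrosives.
3. Rinse repeatedly with medium until its pH remains that of fresh medium, because leftover alkali harms cells.
4. Mount in eight-well plates and disinfect under ultraviolet light for 12 hours.
5. Equilibrate in medium for 6 hours at 37 °C, then add 30,000 to 100,000 cells in 500 µL per well.
6. After a few hours, shake for 10 minutes at 50 rpm and quantify bound and floating cells. Unshaken counts and proliferation discriminate poorly. Include NaOH-treated blanks without peptide, since alkali can itself alter adhesion.
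7. Select the loading from a concentration series. Confirm specificity with 100 µg/mL soluble peptide, which should lower attachment, and a scrambled version, which should not. Expect layers instead of aggregates in one to two days.
8. Verify retention with fluorescent peptide, since appearance reveals nothing. Measure membrane and liquid over 24 hours in NaOH or water, then confirm that treated pieces release little during a further day in water. Matched standards and a dye-only alkali control account for pH effects.
9. Screen extracts for cytotoxicity, because this procedure includes no aldehyde quench. If one is needed, it follows step 2.

Support is limited to one formulation and one NaOH concentration. The mechanism is unknown, and retention over weeks needs your own check. For whole proteins, alkali-sensitive peptides or polyester fibers, which base can damage, consider coating or covalent coupling after washing.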